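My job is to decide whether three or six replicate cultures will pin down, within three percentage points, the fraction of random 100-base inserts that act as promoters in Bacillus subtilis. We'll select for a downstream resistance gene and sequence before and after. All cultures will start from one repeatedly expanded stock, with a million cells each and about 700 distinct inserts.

Bottlenecks at inoculation would be most people's concern, but we'll average over a thousand cells per insert.

My calculation, though, needs the number of independent things sampled, and these things have a history of being copied. Imperfect copies lengthen a catalogue while adding little information, and remeasuring them cannot make them independent.

If expansion has produced mutant versions of a few inserts, all six cultures would faithfully contain them. I'd promise precision we lack, around a rate pulled toward whatever the largest family does. This happens with random peptide pools, and for promoters I need to check.

Before booking cultures, I'll sequence the stock and plot pairwise mismatches. Unrelated inserts with balanced bases should differ at about 75 positions, well clear of any relatives. I'll group them by single linkage at a stable cutoff and redo the precision calculation with the number of families. If that is too small, I'll request more independently made clones. The final rate will use each family's best-measured insert.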